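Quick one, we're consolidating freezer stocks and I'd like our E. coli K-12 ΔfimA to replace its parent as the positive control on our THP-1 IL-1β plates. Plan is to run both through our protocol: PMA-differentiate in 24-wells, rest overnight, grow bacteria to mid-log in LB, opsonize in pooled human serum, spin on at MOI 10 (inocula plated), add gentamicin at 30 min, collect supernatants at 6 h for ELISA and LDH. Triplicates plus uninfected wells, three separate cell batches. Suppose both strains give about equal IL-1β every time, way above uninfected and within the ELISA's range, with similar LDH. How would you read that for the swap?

What matters for a positive control is whether it reliably shows that your cells can release IL-1β and your ELISA can detect it. Losing FimA removes type 1 fimbriae, which could reduce attachment and uptake. However, spinning forces contact, serum opsonization provides another route in, and the mutant retains LPS and the other main stimuli. Equal responses are therefore plausible. You might see the same result whether or not fimbriae contribute under gentler conditions, but the swap does not depend on that question.

Could something else make the strains look alike? PMA induces pro-IL-1β and can cause background release, but if the mutant were inert, its wells should sit near the uninfected ones. Dying cells can spill precursor that some ELISAs partly detect, yet similar LDH gives no hint that the mutant is making up for weaker secretion with extra lysis. Serum carried over with the bacteria is unlikely to supply that much cytokine. The readings are within range, which excludes an ELISA ceiling, and plating the inocula would expose a dose difference.

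The cells themselves could be near their maximum response at MOI 10, hiding a modest difference in potency. That would matter for a study of fimbrial function, but you need a dependable response at this dose and time, and you would have shown that in three separate cell batches. There is also little reason to expect the deletion to change killing by gentamicin.

I would read this as good evidence that ΔfimA can replace its parent as the positive control in this protocol. I am confident the risk is low, so go ahead with the swap as planned.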